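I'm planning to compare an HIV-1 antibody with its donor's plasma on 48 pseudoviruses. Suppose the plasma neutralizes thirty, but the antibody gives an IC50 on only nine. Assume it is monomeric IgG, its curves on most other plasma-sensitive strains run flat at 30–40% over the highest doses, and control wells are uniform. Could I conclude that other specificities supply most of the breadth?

Look at how your negatives would be defined: by missing a single bar. Wherever some true cases can't clear the bar, they disappear as a group and distort what remains. In clone tracking, a strict sequence-identity filter can discard nearly all of one clone's reads, possibly because its DNA differs from the reference, making other clones look more important.

Your bar is 50% inhibition. It discards the flat, partial curves and inflates the apparent role of other specificities, so your conclusion wouldn't follow.

The antibody could share the plasma's specificity while neutralizing incompletely. Refit with free plateaus and take absolute IC20 on all 48 viruses. Test that tentative threshold with irrelevant and weak antibodies, raising it if their scatter crosses it. Then compare sensitive calls and calculate Spearman's correlation against plasma ID50, tying resistant viruses last. This antibody alone couldn't produce those plasma titres, but good overlap and a strongly negative correlation would support a common specificity.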